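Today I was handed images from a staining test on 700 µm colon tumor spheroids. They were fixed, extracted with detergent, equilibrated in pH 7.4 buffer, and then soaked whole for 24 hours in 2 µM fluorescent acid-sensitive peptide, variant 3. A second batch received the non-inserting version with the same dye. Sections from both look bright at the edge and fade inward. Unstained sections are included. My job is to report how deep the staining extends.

Images like these arise as peptide diffuses in from the bath, binds along the way, and partly survives washing. Brightness at any depth depends on both supply and retention, so I should ask whether anything would favor retention in the middle.

In living spheroids, something can. Large, minimally necrotic ones acidify their interiors, and after about a day with 2 µM pH-low insertion peptide (pHLIP) variant 3, acid-dependent retention can outweigh limited penetration. I would then expect a moderate nonspecific rim, a trough around 50-100 µm, and a much brighter core, although that pattern comes from just one colorectal line. A single penetration depth would misdescribe it.

These spheroids, though, were fixed, extracted, and buffered before they met the peptide. They have no metabolism to maintain an acidic center, and the buffer sets the pH throughout. Nothing drives preferential acid-dependent insertion in the core. I can treat the fading as an ordinary profile of entry and nonspecific binding, which also fits the similar appearance of the control.

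I'll do the standard analysis:

1. I'll choose the widest section from each spheroid, because a glancing cut distorts distance from the surface.
2. I'll confirm that the images share acquisition settings and that the edges are not saturated.
3. I'll subtract the background measured in the unstained sections.
4. I'll outline each section and average intensity in 20 µm bands running inward.
5. I'll divide each band by the outermost one, using F(d) = I(d)/I(outer), where I is corrected intensity and d is depth.
6. I'll interpolate the depth at which F first reaches 0.5, then summarize it for each peptide with one value per spheroid.

My report will show the curves and give that half-intensity depth with its spread. It will describe how far staining extends into this fixed preparation in 24 hours, which is what I was asked to find.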